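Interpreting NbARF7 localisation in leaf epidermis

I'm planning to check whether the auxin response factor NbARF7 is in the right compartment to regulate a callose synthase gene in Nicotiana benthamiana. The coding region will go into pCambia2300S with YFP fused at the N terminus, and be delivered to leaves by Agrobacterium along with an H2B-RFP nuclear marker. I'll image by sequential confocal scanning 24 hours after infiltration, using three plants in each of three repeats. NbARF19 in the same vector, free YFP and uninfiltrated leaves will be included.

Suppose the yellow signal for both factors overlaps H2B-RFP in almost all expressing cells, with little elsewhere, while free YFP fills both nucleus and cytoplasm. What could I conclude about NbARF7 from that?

My first question is whether the yellow signal could be nuclear for reasons unrelated to NbARF7. Free YFP is small enough to diffuse through nuclear pores, so a cleaved tag would light up nuclei. However, it would also fill the cytoplasm, as the free YFP control does. An intact fusion, at roughly 150 kDa, is far too large to diffuse in efficiently, so strong nuclear enrichment points to active import. Sequential scanning and the uninfiltrated leaves make bleed-through and autofluorescence unlikely explanations.

I also wonder whether N-terminal YFP could mask a targeting signal or disturb folding. Blocked import or misfolding would most likely give cytoplasmic signal or aggregates, which is not the pattern described. To create a falsely nuclear result, the tag would have to hide a dominant signal for somewhere else, such as a signal peptide or transit peptide, and ARFs are not expected to carry either. Matching NbARF19 localisation fits the family's known role, although it shares the same tag. I would not need a C-terminal fusion to accept this result.

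I would conclude that YFP-NbARF7 is predominantly nuclear in N. benthamiana epidermal cells under these transient expression conditions, as is NbARF19. That places it in the right compartment to regulate a callose synthase gene. Whether it actually binds that promoter or changes transcription is a separate question for binding and expression assays.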